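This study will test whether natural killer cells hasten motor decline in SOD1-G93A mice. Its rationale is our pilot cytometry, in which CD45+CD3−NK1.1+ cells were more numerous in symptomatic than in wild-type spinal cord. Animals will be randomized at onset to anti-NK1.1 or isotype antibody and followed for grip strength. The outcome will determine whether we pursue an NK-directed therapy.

Establish which lineages carry NK1.1 in the cord before dosing begins. Microglia and CD45-high F4/80+ myeloid cells can display it in this model, and microglial induction of Klrb1c argues for genuine expression. The pilot thus demonstrates neither NK nor innate lymphoid expansion, and the antibody might act on myeloid targets.

1. In untreated mice of both genotypes, partition live leukocytes by CD45, CX3CR1 and F4/80 into microglia, CD45-high myeloid cells and lymphocytes.
2. Define NK cells within lymphocytes as CD3−NK1.1+NKp46+CD49b+CD49a−, allowing CD11b. Record presumptive NKT cells separately.
3. Set NK1.1 background per population and calculate positive count = population count × positive fraction. Each population's contribution is its mutant-minus-wild-type difference divided by the overall difference.
4. After treatment, recount every population without relying on NK1.1, which the injected antibody can mask.

Because published findings are sparse and inconsistent, verify myeloid expression in this colony by sorting cells for Klrb1c measurement. Describe any grip benefit as an effect of anti-NK1.1 treatment. Advance an NK-directed therapy only with independent support, such as an Ncr1-based depletion.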